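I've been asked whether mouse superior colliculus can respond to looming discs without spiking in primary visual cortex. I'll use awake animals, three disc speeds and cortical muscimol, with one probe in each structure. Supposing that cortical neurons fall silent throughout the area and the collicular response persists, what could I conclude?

I'm leaning on one blocker in a coupled system, where side effects can be booked to the intended target. Autophagy assays have this trouble when long drug exposures alter reporter spots even in cells incapable of autophagy, possibly through other processes.

Cortical muscimol can likewise cut thalamic axon firing by about 80%. Reports are mixed, so anyone attributing a lost response to cortex, or identifying axons by unchanged rates, should check.

But that error needs a loss to misassign, and I'm interpreting a survival. Whatever else is weakened, the response has occurred without those cortical spikes. I'll run the ordinary before-and-after comparison and, given that outcome, conclude that the response can occur without them, whether or not thalamic firing also drops.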